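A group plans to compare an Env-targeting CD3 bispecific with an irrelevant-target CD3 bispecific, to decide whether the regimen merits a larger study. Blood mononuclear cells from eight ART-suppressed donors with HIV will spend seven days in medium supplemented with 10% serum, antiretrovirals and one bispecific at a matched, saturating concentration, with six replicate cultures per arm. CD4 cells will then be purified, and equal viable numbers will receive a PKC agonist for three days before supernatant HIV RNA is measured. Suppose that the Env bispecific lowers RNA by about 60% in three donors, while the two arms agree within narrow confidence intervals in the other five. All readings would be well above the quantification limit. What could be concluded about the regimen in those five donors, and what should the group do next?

The tempting reading is that the regimen does nothing in those five donors, perhaps because their viruses escape the Env arm. Noise and an assay floor cannot explain the agreement, given your narrow intervals and quantifiable readings. Underdosing is unlikely at saturation, and the control accounts for target-independent CD3 engagement. Plating equal viable numbers would not hide selective killing, because removing rare infected cells still lowers their frequency.

The order of treatment matters more. Redirected killing requires antigen on the surface while drug and effectors are present. Tumour targets generally display theirs continuously, but latently infected cells from suppressed donors mostly display little or no Env. Your seven days include no latency reversal, and the PKC agonist arrives only after purification has removed the CD8 cells and free bispecific. The cells producing your RNA may therefore never have been visible to the drug.

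Do the three responders rule that out? They suggest the system can work, but spontaneous Env expression, or reactivation during culture, may differ between donors. Resistant Env and weak effectors also remain possible, and all three explanations predict the same null result.

You can conclude that this regimen, as given, did not appreciably lower inducible HIV RNA in those five. You cannot yet conclude that their infected cells resist the bispecific.

Before deciding on a larger study, I would retest the same donors with both bispecifics, each with and without latency reversal during exposure, keeping antiretrovirals and the final readout. Because PKC agonists can alter T cell function, confirm that each donor's effectors kill Env-positive control targets under those conditions.

I expect at least some of the five to respond once Env is induced, though I am only moderately confident. That would favour advancing a combination regimen, while a persistent null with competent effectors would point towards poor Env recognition or target cell resistance.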